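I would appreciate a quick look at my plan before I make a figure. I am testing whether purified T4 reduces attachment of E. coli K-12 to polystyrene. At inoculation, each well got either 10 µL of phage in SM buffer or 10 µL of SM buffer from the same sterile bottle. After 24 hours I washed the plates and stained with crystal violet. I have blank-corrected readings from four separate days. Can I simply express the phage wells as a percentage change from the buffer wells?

Yes, go ahead. For each day, calculate 100 × (phage mean − buffer mean) / buffer mean, then plot the four values with their average and spread. A negative value means less attached biomass.

This calculation can mislead when the reference is heat-killed phage stock, which may boost biofilm and make reductions look too large. Your reference wells contain only a matching volume of clean buffer, so that cause is absent. Reports of the boost are inconsistent, and you should test for it against buffer if you ever adopt a heated control.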